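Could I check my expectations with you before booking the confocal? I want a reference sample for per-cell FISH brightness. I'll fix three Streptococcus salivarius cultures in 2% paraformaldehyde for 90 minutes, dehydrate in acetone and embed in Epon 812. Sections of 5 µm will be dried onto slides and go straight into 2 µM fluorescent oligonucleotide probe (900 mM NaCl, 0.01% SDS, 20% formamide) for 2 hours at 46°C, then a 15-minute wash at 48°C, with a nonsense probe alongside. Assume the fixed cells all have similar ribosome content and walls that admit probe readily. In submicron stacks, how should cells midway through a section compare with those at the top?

Cells midway through should be much dimmer than those at the top, and most will probably look like your nonsense-probe control. I'd change the preparation before booking the confocal.

With equal ribosome content and permeable walls, you would expect equal brightness, provided the probe reaches every cell. So can it get through the resin? Cured Epon is a hydrophobic, densely cross-linked epoxy that barely swells in water, and your probe is a highly charged molecule of roughly 6 kDa. It would have to cross about 2.5 µm of that plastic to reach the middle. You have no etching or resin removal step, and two hours at 46°C with 20% formamide and a trace of SDS won't open the matrix.

Could cells opened by the knife offer a way in? They are only about a micron across and are themselves infiltrated with resin, so I'd expect labelling mainly of RNA exposed at the cut face, and even that may be weak. Your stacks should show a thin layer of signal at the top, blurred downwards by the microscope's axial resolution, with little beneath it. Optical losses over a few microns are minor by comparison. The nonsense probe won't warn you of the exclusion, because it is kept out just as effectively.

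Per-cell brightness would therefore mostly report whether and where each cell was cut, which defeats its use as a reference. I'd embed in a hydrophilic glycol methacrylate such as Technovit 8100, which lets oligonucleotides diffuse into sections of this thickness, and plot brightness against depth in the first stack to confirm that it is roughly flat. If the reference doesn't have to be a section, your permeable cells could simply be hybridized whole on coated slides.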